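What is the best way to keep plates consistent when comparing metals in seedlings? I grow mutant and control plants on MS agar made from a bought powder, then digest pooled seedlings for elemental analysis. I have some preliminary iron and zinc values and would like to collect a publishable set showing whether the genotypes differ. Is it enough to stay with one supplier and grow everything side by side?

Mix your baseline MS from individual salts, and test citrate as its own variable. Bought powders can include this chelator, sometimes at 50 µM, though it isn't in the standard formulation. It can decrease iron in seedlings and separate genotypes in zinc content. Growing them together won't remove an effect that differs by genotype, and a metal assay of the agar won't expose it.

Follow the standard recipe with iron-EDTA and citrate-free additives. Portion each batch three ways, adding 0, 0.5 or 1 mL/L of 100 mM citrate for 0, 50 or 100 µM. Set the pH to 5.7 with KOH, add agar and autoclave. For every genotype and medium, harvest three or more pools of around 200 seedlings at day 10, and ideally again later.

Compare mutant-to-control ratios across media and test the genotype-by-citrate interaction. Report any citrate-dependent phenotype as conditional, stating the medium's source and citrate level.

The evidence is slim, and it is unclear how many products are affected, so get your powder's full ingredient list and run it alongside.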